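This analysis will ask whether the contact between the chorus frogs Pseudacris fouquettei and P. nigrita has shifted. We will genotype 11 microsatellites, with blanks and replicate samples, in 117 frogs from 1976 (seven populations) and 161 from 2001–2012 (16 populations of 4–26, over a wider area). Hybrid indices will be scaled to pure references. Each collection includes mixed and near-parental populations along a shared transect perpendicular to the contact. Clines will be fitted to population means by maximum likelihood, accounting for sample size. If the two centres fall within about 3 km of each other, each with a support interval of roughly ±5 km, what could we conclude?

Ancestry passes from frogs to genotypes, then to hybrid indices, population means and finally a fitted centre. At the genotyping step, older material could lose alleles through degradation. Moving the centre by kilometres would require losses that consistently favour one species across several of the 11 loci. Random dropout mainly adds noise, and replicates should reveal substantial failure. Scaling both collections to the same pure references then puts them on a common footing.

Averaging and fitting leave behind whatever lies between the sampled sites, so the different sampling designs could create or conceal a shift. This would be serious if either collection missed the transition or one flank, or if the wider modern sampling followed a contact that bends by several kilometres. Here both collections include mixed and near-parental populations along a shared perpendicular transect, and the likelihood gives small samples less weight. Extra distant populations mostly anchor the tails. Having only seven early populations should chiefly reduce precision, especially for width, and refitting over the shared stretch would provide a simple check.

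The supported conclusion is that the contact shows no detectable shift between 1976 and 2001–2012, consistent with a stable position on this transect. Treating the two intervals as independent gives a rough uncertainty of ±7 km on their difference, comfortably larger than the observed 3 km or less. Movement of a few kilometres remains possible, but a net displacement much beyond about 10 km is not supported. Whether the width has changed requires a separate comparison.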